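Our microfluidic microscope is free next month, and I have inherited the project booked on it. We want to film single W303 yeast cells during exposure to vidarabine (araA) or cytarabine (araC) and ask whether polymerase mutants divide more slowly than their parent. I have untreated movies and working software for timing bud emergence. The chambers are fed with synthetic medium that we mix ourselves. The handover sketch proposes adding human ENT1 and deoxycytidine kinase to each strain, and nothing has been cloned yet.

The sketch gives araA no good activating enzyme. Deoxycytidine kinase (DCK) suits araC but is relatively poor with araA, and native adenosine kinase gives no useful sensitivity. Meanwhile, ENT1 supplies transport that cells can manage themselves in the right medium. The main barrier is adding the first phosphate, whether I watch colonies or single cells. I could end up filming normal divisions in araA and wrongly calling a mutant tolerant.

First, I'll replace ENT1 with human adenosine kinase (ADK). One LEU2 integration will hold ADK with the TEF1 promoter and CYC1 terminator, plus human DCK with the ADH1 promoter and terminator.

Second, I'll leave thiamine, adenine, uracil and leucine out of both precultures and chamber feed, after repairing any ade2 or ura3 defect. Ordinary nitrogen base contains thiamine, so I must check the bottle. Its omission may derepress native transporters, though that is only an inference.

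Third, I'll verify the strains on agar, spotting threefold dilutions and watching for five days. I need the engineered parent, a kinase-free control and an engineered Pol δ proofreading mutant. I'll begin near 10–20 μM of each drug. Those doses come from strains that also have ENT1 and thymidine kinase, and they may not carry over to my strains or to flow. I'll therefore titrate again in the chambers until the mutant slows while the parent keeps dividing.

Fourth, I'll blot every strain for ADK and DCK, since extra kinase could lengthen cycles in drug and pass for a replication phenotype. I'll also run gemcitabine, which should inhibit parent and proofreading mutant about equally.

Then I can compare budding intervals, each relative to that strain's untreated value. If both proteins are present and the positive control still barely responds, I'll add ENT1. If we later want EdU labelling, I'll add thymidine kinase along with it.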